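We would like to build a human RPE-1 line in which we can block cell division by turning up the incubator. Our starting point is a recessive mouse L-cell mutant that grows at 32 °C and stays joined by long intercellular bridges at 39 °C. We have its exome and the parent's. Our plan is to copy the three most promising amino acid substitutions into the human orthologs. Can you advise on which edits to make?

Identify the mouse gene and its mechanism before ordering donors, because the edit you need might be a knockout. Cells can be temperature sensitive because they completely lack a protein that only heat makes necessary. If yours are, all three substitutions could be passengers.

1. Confirm the failing stage by staining DNA, tubulin and actin after roughly a day at 32 and 39 °C. Persistent bridges suggest an abscission defect.
2. Rebuild the list from homozygous or hemizygous changes that the parent lacks. Admit premature stops, frameshifts and canonical splice changes throughout each gene, as well as substitutions and in-frame indels.
3. Put abscission genes first, followed by those in neighboring processes such as furrowing and chromosome segregation. Neither dispensability at 37 °C nor the existence of a paralog should lower a gene's rank. A hit in an independent mutant should raise it.
4. Assemble a cDNA panel covering both conserved substitutions in essential genes and damaging alleles in genes of any essentiality. Lead with the functional matches and share out the leftover places.
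5. Accept a gene when its wild-type cDNA restores growth and cell separation at 39 °C and its mutant version cannot. Check whether the mutant cells contain the protein at 32 °C.
6. Disrupt that gene in parental L cells, isolating clones at 32 °C. Test them at 32, 37 and 39 °C, with and without re-expression.
7. Choose the human edit from the outcome. If the knockout reproduces the conditional defect and is rescued, disrupt both human copies. If the gene is needed even in the cold and the causal allele is missense, introduce that substitution into both copies. Recover clones at the permissive temperature either way.

Treat the transfer as an experiment. Heat-dependent requirements are documented too narrowly to promise the same threshold in another cell type, so compare edited and unedited RPE-1 cells across temperatures before relying on the switch.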